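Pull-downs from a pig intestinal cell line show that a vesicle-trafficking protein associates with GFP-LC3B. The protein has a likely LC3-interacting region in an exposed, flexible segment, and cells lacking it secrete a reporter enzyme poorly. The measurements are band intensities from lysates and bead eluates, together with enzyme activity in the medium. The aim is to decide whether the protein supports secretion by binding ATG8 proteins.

Start with what produces a band. Away from saturation, recovered protein E is roughly proportional to its input I, the recovered bait B, and the strength of that particular interaction. Relative binding is therefore:

R = [E/(I × B)] for mutant ÷ [E/(I × B)] for wild type.

Each R describes one bait, whereas secretion may draw on any ATG8 in the cell. Alanines at core positions 0 and +3 can push R near zero for LC3B while leaving it near one for most other paralogs. Secretion can then remain normal even if it requires ATG8 binding. It follows that we need R across the whole family, and a second mutant that removes more of the potential contact surface.

1. Build the double-alanine mutant together with a deletion of the core and C-terminal flank, approximately −1 through +8. Adjust by conservation and a bound-peptide model, protecting folds and localization signals.

2. Pair FLAG-tagged wild type and each mutant with GFP alone and, separately, GFP-tagged LC3A, LC3B, LC3C, GABARAP, GABARAPL1 and GABARAPL2.

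3. Capture GFP and blot lysates and eluates for FLAG and GFP to obtain E, I and B. An inactive bait also gives little E, so confirm that each recovers endogenous p62.

4. Challenge wild type with LC3B F52A/L53A. Binding through the usual docking site should weaken.

5. Require reproducibly small R for every paralog that wild type binds, plus normal abundance, localization and turnover. If neither mutant qualifies, move the boundaries or look for another motif.

6. Test both mutants for rescue of secretion, and compare function with R.

7. Because missing residues can cause unrelated defects, check the protein's other activities and deplete several paralogs individually. A relevant depletion should cost wild type more activity than the deletion.

Flanking contacts are a plausible but unproven reason for residual binding, and experience with these deletions is slight. Let the measured R values decide, favoring the alanine mutant whenever it qualifies.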